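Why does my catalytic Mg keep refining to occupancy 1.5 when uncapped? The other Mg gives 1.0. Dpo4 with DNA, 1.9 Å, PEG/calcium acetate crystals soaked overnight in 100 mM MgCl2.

Your catalytic Mg is most likely still largely calcium from the crystallization. Ca2+ has 18 electrons to the 10 of Mg2+, so an occupancy of 1.5 is about what a mostly calcium site gives when modeled as magnesium. The other site refining to 1.0 argues against a general scaling problem. That site can exchange fully, perhaps because its metal comes and goes with the nucleotide, while the catalytic site keeps calcium through a day in concentrated Mg.

The quickest check is the metal to oxygen distances, refined with the metal restraints off. Magnesium gives a tight octahedron at about 2.05 to 2.15 Å, while calcium sits around 2.3 to 2.5 Å and often takes a seventh ligand. Mixtures fall in between. Then model it as Ca and Mg with occupancies summing to at most one, starting near 0.7 Ca and 0.3 Mg, looking for a flat difference map and a B factor close to those of its ligands. Repeat from different starting occupancies, treating the ratio as approximate.

Also calculate an anomalous difference map from your existing data, reprocessing with Friedel mates separate if necessary. Calcium can show weakly even near 1 Å, while magnesium is essentially invisible. Use the phosphorus and sulfur atoms as controls, since calcium should be stronger than either, and a missing peak means little if they are missing too. If it stays ambiguous, collect a high multiplicity dataset near 1.9 Å wavelength.

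If the distances really are 2.1 Å and there is no anomalous peak, check whether the B factor rose along with the occupancy, since the two are correlated. Reset it to the ligand average, fix the occupancy at 1.0 and see whether positive density returns. Short bonds with a strong anomalous peak would instead suggest a trace transition metal, which a fluorescence scan can identify.

If you need a pure Mg site, try growing the next crystals without calcium. Otherwise, wash through three or four drops of calcium-free stabilizer with magnesium acetate replacing the calcium acetate, then soak, keeping 100 mM Mg and any incoming nucleotide in the cryoprotectant too, and verify the exchange as above. If your substrates are reactive, even partial exchange can allow insertion, so product doesn't prove the calcium has gone. Use a nonhydrolyzable dNMPNPP to keep them intact.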